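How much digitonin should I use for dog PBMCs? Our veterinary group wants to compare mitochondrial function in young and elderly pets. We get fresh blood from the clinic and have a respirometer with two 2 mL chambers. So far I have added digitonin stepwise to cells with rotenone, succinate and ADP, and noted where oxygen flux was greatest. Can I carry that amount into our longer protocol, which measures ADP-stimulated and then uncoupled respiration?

Treat that amount as an upper bracket and test lower ones in the longer protocol. Human PBMCs respond to that titration in two phases, and the amount giving the greatest flux is too much. It leaves uncoupled capacity (E) below ADP-stimulated capacity (P). That must be an artifact, since the electron transfer system cannot have less capacity than it has just used.

The evidence is from human cells in one laboratory, so check it in healthy young dogs as follows.

1. Load at least 5 million cells/mL. Work within 24 hours of the draw and keep the delay the same as for your study animals, as stored cells become more sensitive.
2. Give each chamber a single dose below your peak. A reasonable starting series is 2, 3, 4, 5 and 6 µg/million cells.
3. Put pyruvate and malate in with the digitonin and allow about 15 minutes.
4. Supply ADP, glutamate and succinate to get P.
5. Titrate FCCP gently to get E. Skip oligomycin or keep it to 50 nM at most, because it can lower E, as can too much FCCP.
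6. Finish with rotenone and antimycin A, and subtract that rate from both.
7. Keep the dose with E/P closest to 1 while both rates are still high.

The last step matters most. With too little detergent, FCCP reaches cells that ADP cannot, so P reads low. With a little too much, E drops. With more, both drop, so even a perfect ratio can belong to a bad dose.

Dog cells might truly be limited by phosphorylation. If E stays above P after P has plateaued, do not add detergent just to close the gap. If healthy dogs do give matching rates, flag study runs with E/P or P/E under 0.8 and report exclusions. Retest unusual elderly dogs at neighboring doses, and recalibrate for each new lot.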